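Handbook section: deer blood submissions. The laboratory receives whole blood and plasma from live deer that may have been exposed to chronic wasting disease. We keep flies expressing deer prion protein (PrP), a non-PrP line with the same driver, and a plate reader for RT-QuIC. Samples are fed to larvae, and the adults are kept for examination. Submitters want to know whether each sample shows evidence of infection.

Judge blood by climbing and survival. Infected brain both harms PrP flies and produces seeding, but infected blood harms them without detectable seeding, so fly-head RT-QuIC gives false negatives.

1. Expose both lines to the sample, buffer, uninfected blood and confirmed infected blood. Match anticoagulant, fraction and storage to exclude handling effects. Brain-spiked blood cannot substitute, because its prions come from brain.
2. Add 250 microlitres, diluted 1:100 in buffered saline, to food containing third-instar larvae. Keep adults on clean food at 25 °C.
3. Repeatedly tap down three vials of 15 age-matched, mated females, since the defect develops with age. After a fixed interval, count fixed zones and calculate (N + top − bottom)/(2N), where N counts all flies. Fit one slope per vial.
4. Record deaths three times weekly for a log-rank comparison, because earlier death supports a positive.
5. Report presumptive positives when only PrP flies decline significantly faster than with uninfected blood. No effect means not detected. Repeat if controls fail, climbing and survival conflict, or both lines suffer.
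6. Confirm positives in donor material, because evidence is limited and no cutoff is validated.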